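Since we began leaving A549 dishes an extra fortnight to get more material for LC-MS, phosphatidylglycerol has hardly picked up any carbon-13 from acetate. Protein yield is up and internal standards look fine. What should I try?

Go back to an early harvest, about four to seven days after seeding with label for the last 48 hours, and get more material by pooling dishes. Most likely, the extra fortnight is the cause. In crowded, unpassaged A549s, lipid synthesis slows and phosphatidylglycerol (PG) synthesis can fall to almost nothing by three to four weeks, even though the dish holds more protein. The timing may vary with density and medium, so compare days 4, 7 and 10 once.

The next possibility is exhausted, acidic medium, so feed long cultures every two days and again the day before labelling, though feeding alone is unlikely to prevent the decline. You may also have too little tracer for the extra cells, which you can fix by scaling up the labelling volume at the same acetate concentration.

To separate these, label young dishes alongside three sets of old ones: unchanged, freshly fed, and given twice the labelling volume. Rescue by feeding or volume identifies the cause, while labelling only in young dishes points to age or crowding.

Before that, check phosphatidylcholine in your existing runs. If its labelling fell too, the problem is general. If it held up, suspect slower PG synthesis or co-elution with its isomer bis(monoacylglycero)phosphate, which can accumulate in old cultures. Compare the absolute amount of labelled PG too, since dilution by unlabelled lipid lowers only the percentage.

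If you need the older cultures, check viability first, as many cells may be dying. You can label for 48 to 72 hours in lipid-depleted serum, or try carbon-13 glycerol, which labels PG even when cells reuse existing fatty acids, but neither will help much if PG synthesis itself has nearly stopped.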